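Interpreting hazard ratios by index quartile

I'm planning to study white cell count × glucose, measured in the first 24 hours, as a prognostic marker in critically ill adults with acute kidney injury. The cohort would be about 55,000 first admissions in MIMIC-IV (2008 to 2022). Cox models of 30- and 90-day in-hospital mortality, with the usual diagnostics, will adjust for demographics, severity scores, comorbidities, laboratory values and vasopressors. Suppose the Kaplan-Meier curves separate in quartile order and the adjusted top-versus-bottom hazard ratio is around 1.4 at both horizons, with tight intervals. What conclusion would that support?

My first thought is whether one hospital's patient mix or recording habits could create this gradient. White cell count and glucose are measured in nearly every ICU patient, and death in hospital is reliably recorded, so selective testing or miscoding has little room to operate. An artefact would have to track both the index and death across ordered quartiles and survive adjustment for severity. I find that unlikely, particularly as leukocytosis and stress hyperglycaemia are established signs of serious illness. The single source mainly limits how well the exact number travels.

I also wonder about discharge, which ends observation for in-hospital death. If patients are censored then, Cox regression still estimates a legitimate hazard ratio among those remaining in hospital. The Kaplan-Meier curves will overstate absolute mortality, so I would use cumulative incidence for percentages, but reversing the ordering would require high-index patients to leave alive substantially sooner, which seems implausible. Most deaths will fall within 30 days, so I would expect the two horizons to agree.

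I would conclude that a high first-day white cell count × glucose index is associated with greater in-hospital mortality in critically ill adults with acute kidney injury, with about a 40% higher hazard in the top quartile than the bottom after adjustment for the measured covariates. That supports it as a modest prognostic marker in this cohort. Causation, and better prediction than its two components or existing scores provide, would be separate claims.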